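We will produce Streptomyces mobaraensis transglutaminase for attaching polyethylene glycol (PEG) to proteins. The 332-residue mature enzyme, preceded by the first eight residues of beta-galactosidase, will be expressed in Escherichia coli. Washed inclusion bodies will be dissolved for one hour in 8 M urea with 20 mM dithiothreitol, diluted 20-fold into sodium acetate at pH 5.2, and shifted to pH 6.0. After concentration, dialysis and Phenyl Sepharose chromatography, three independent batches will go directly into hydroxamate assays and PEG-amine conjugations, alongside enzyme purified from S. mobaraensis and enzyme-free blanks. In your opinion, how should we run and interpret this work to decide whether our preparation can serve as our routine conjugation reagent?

Success depends mainly on how much enzyme refolds correctly, so compare both activity per milligram and performance per unit. Measure initial hydroxamate rates with Z-Gln-Gly at pH 6.0 and 37 °C, subtracting the blanks. The native enzyme should give roughly 20 to 30 U/mg. Check purity by SDS-PAGE and aggregation by size exclusion.

Could the eight extra residues obstruct folding or substrate access? The natural propeptide blocks the active site, but it uses about 45 residues folded into the cleft. A short, unrelated extension is unlikely to do that, and incompletely processed enzyme retaining four extra residues is active. Your side-by-side assays also measure the very properties that matter, so there is no reason to remove the extension.

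Run the conjugations on your intended protein at equal hydroxamate units, with identical PEG-amine excess, pH and temperature. Follow a time course, quantifying unmodified, mono-PEGylated, multiply PEGylated and cross-linked protein, and confirm the modified glutamine by peptide mapping. Set acceptance limits beforehand, for example specific activity within 20% of the reference and conjugate yield within ten percentage points. Repeat the activity assay after storage.

Refolding recovery may be modest, but I expect the purified enzyme to behave much like the native one. If all three batches meet those limits and modify the same sites, with no conjugate in the blanks, adopt it as your routine reagent.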